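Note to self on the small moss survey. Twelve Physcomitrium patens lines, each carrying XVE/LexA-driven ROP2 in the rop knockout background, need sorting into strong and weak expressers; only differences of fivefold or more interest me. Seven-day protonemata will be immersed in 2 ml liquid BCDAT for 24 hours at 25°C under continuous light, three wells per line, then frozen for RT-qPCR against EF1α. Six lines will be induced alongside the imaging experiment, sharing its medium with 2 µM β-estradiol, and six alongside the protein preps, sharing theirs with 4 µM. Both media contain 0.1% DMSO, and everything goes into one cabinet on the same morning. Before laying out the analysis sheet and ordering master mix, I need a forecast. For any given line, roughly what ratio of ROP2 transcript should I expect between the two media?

The tempting forecast is that twice the estradiol gives twice the transcript, but that needs XVE to be well short of saturation. Its estrogen receptor domain binds estradiol in the nanomolar range, and about 1 µM is typically enough for full induction in moss. Both your doses should be on the plateau unless most of the hormone goes missing.

Could it drop out on dilution? Estradiol is poorly soluble, but 4 µM is only about 1.1 mg per litre and is a routine working concentration. Some may stick to the wells, partition into tissue, be metabolised or degrade under the lights. With a little protonemal tissue immersed in 2 ml for one day, though, I see no reason to expect the very large loss needed to make 2 µM limiting. The filaments are one cell thick, so penetration should not separate the doses either.

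Sharing medium with the imaging and protein work would matter if it brought different conditions, but you have the same BCDAT, volume, DMSO, cabinet and morning. Once the receptor is occupied, output should depend mainly on each line's copy number, insertion context and XVE abundance, which are the differences you want to sort. Induced ROP2 may alter growth and even EF1α somewhat, but equally induced tissue should respond alike in either medium, and freezing and RT-qPCR then treat both sets the same.

Each line sees only one dose, so you cannot separate dose from line in the data. Even a fully proportional response would give only twofold, however, and the much smaller difference I expect is unlikely to create or hide a fivefold gap except at the very boundary.

Expect a ratio of about 1 for 4 µM over 2 µM, with my judgement of the plausible range being 0.8 to 1.3, comparable to ordinary replicate scatter. I am confident enough that I would lay out all twelve lines as one comparison, with no dose correction, and order master mix for the 36 samples as planned.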